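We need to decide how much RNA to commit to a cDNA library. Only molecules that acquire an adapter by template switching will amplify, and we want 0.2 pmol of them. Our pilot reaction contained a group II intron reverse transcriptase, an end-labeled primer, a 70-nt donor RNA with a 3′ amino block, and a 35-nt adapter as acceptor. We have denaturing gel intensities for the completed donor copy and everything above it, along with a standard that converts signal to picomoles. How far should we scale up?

A cDNA of donor-plus-adapter length need not contain adapter. The enzyme can jump to another donor, internally or at its blocked end, and free primer can apparently initiate directly at template ends. Scaling from band intensity could therefore leave you short.

Each molecule carries one label, so a region's intensity, I, is proportional to its molecule count regardless of length or origin. To separate those origins, excise every longer region and sequence it without relying on adapter sequence for amplification.

Let c be the fraction of reads starting with a properly primed, complete donor copy. Let a be the fraction of all reads in which that copy continues into adapter, counting each molecule once, even after repeated jumps. The region then contributes I × c completed molecules and I × a useful ones. With U as the completed, unswitched signal, including non-templated additions, it follows that:

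Switched fraction = Σ(I × a) / [U + Σ(I × c)].

Convert the numerator to picomoles, P, and multiply the reaction volume by 0.2/P at unchanged concentrations. This weighting is unvalidated and sensitive to amplification bias, so check the scaled yield by adapter-specific qPCR.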